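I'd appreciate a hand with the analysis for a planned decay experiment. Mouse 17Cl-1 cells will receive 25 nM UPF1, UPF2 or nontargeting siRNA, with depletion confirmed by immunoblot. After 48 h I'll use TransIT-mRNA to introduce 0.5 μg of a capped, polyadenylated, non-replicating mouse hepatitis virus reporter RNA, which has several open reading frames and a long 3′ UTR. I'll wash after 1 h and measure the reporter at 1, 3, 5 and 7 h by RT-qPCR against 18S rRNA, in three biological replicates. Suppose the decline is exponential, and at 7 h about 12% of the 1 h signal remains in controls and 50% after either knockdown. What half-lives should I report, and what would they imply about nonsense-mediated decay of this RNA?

The decay interval is 6 h, because you normalise to the 1 h sample. For exponential decay, the half-life is 6 × ln 2 divided by the negative natural log of the fraction remaining. A fall to 12% is just over three halvings, giving about 2.0 h, while a fall to 50% is one halving, giving 6.0 h. With the real data, fit log signal against all four time points for each replicate, and compare the resulting rate constants.

Could the knockdowns simply stabilise any transfected RNA? That would require NMD to recognise RNA by its route of entry, whereas it responds to the context in which translation terminates. A capped, polyadenylated RNA with one reading frame and a short 3′ UTR is generally a poor substrate. On your reporter, ribosomes stop at the end of the first reading frame, far from the poly(A) tail, which is a recognised trigger even without splicing. Delivery is also the same in all groups, and you are asking whether this RNA is a substrate, which does not require the effect to be unique to viruses. Agreement between UPF1 and UPF2 further argues against an siRNA off-target effect or an NMD-independent role of UPF1.

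Report half-lives of about 2 h in controls and 6 h after either knockdown. This threefold stabilisation supports the reporter being an NMD substrate, with roughly two-thirds of its normal decay rate depending on these factors.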